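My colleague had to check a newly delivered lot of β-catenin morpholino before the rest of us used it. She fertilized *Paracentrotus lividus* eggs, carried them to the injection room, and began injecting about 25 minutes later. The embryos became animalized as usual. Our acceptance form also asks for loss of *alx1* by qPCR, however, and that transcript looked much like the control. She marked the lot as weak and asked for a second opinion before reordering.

The lot should not be rejected on this evidence, because a fully active one would be expected to behave the same way. β-catenin translation surges at fertilization, and morpholino delivered afterward cannot remove the product. In this species, roughly 20 minutes of synthesis is enough to bring *alx1* and other skeletogenic transcripts near control levels. Endoderm needs about eight hours, so the embryos become animalized anyway.

She should repeat the check by injecting eggs first and fertilizing them second. Since *alx1* does depend on β-catenin, a good lot should then abolish its expression. Alongside these embryos, she should raise untreated siblings and siblings injected on her original schedule, sampling at about 10 and 15 hours.

Meanwhile, she can run *foxA* and *gcm* on her existing cDNA. If both fall by more than half, the morpholino is active. Staining for *tbr* may also reveal sparse cells that fail to ingress.

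The timing comes from limited light-release evidence, so her sibling comparison will also check that it holds for direct injection.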